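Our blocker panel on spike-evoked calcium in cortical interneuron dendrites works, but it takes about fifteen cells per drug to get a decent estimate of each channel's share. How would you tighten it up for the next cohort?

The biggest gain usually comes from making each cell its own control and removing drift. Load for 20 to 30 minutes with 200 µM Fluo-5F and 20 to 30 µM Alexa 594, measure green change over red, and require a stable baseline. Average 10 to 15 trials per condition, and interleave vehicle cells to measure rundown.

Then reduce the biological spread. Stick to one interneuron subtype and a fixed distance from the soma, say 50 to 75 µm, because both affect spike backpropagation. Hold the membrane potential and temperature constant, and evoke a fixed number of spikes within the dye's linear range.

If recordings last, apply two blockers sequentially, reversing the order between cells and expressing each drop relative to the original baseline. That gives two estimates per cell if the order makes no difference, although single drugs remain better if rundown is substantial. Finish some recordings with 100 to 200 µM cadmium to define the blockable signal.

A drop only gives a channel's share if the dendritic spike is unchanged. In some pyramidal dendrites, T-type blockers can shrink it, inflating the share, while N-type block can widen it through lost BK activation, hiding the share. This may not hold in interneurons, so check each drug with voltage imaging at the same site, and retest any that widen the spike with 1 µM iberiotoxin already present. Otherwise, report drug-sensitive fractions without ranking channels.

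Before starting, compare trial-to-trial with cell-to-cell variance in your existing data. If trial noise dominates, average more sweeps or dendritic length. If cells differ, narrow the population. Halving the standard deviation cuts the cells needed about fourfold, but if the spread persists within one subtype, fifteen is a reasonable number, and I would spend them on the channels that matter most.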